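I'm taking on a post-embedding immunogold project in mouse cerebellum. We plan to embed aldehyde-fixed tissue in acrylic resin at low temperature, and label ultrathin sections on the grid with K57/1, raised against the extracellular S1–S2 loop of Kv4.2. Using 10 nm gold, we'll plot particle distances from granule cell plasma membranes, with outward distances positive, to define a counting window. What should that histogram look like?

Poor penetration into the tissue, the familiar immunogold complaint, doesn't concern me when we're labeling the cut surface of each section.

The sign of the peak is less obvious. To predict it from this plan, I'd have to translate an immunogen's place in a protein model into a particle's place in processed tissue. That translation can be wrong about the predominant side. And since any indirect label has some positional spread, a real displacement is easily explained away as scatter.

Here the model suggests a broad peak shifted toward positive distances. If I held to that and the peak came out negative, I might suspect my membrane tracing, or trim the inner particles as background and underestimate the channel.

I do know that K57/1 specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala, by pre-embedding gold, peroxidase and replica methods. The evidence is qualitative and the cause unknown, so I can't say whether it holds on resin sections of cerebellum. A negative peak is my suspicion, and the side has to be established for this preparation.

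I'll measure equally far in both directions, using only sharply cross-sectioned membranes and avoiding places where two granule cells touch, since either could own the gold. Adjacent sections will get a Kv4.2 C-terminal antibody, and knockout tissue will be processed identically. Because the antibody bridge is longer than the membrane is thick, I'll also check both faces of SDS-digested replicas. If an inward peak matches the second antibody, disappears in the knockout and is backed by protoplasmic face labeling, I'll set the counting window around it.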